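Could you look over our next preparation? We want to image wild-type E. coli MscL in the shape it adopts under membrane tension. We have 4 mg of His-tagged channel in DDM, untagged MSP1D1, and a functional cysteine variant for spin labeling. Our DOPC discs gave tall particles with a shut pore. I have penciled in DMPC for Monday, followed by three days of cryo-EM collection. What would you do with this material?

Make Monday's discs with DSPC, and assemble them far below its melting point of about 55 °C. Thin lipids favor opening in liposomes, but MscL stays closed in DMPC discs, whereas DSPC discs favor a flattened, expanded form. The cause may be a shortage of lipid within the scaffold's fixed area, though this remains a hypothesis.

1. Solubilize DSPC in buffer with 20 mM cholate and 0.05% DDM. Combine channel, MSP1D1 and lipid at a molar ratio of 1:1:80.
2. Leave the mixture for 40 minutes at room temperature, add adsorbent beads overnight at 4 °C, and purify on nickel resin. Resist heating it or adding lipid for better recovery, since either might weaken the effect, although neither has been tested.
3. Prepare the labeled variant in both DSPC and DOPC, and compare them by DEER. Proceed to grids if DSPC reproducibly departs further from the simulated closed distances.
4. Collect plenty of movies and begin classification without symmetry, watching for squat side views.

Expect helix-level detail of an expanded channel that falls well short of fully open.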